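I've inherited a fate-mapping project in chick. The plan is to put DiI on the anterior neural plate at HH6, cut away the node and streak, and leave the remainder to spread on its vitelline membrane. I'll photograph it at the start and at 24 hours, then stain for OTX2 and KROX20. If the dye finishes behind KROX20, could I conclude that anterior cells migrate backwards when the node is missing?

Two snapshots would give me displacement in a sheet that I've opened up. But a label travels just as well when the whole sheet buckles into a gap as when cells crawl through it.

With the midline open and little restraint, these neural halves fold separately, collide and protrude posteriorly. They often take OTX2 behind KROX20, and my dye would ride along. I'd be calling bulk folding migration.

To ask the question properly, I need the slot to heal so that the brain keeps its orientation. I'll clear yolk and saline, push the edges together, and burn a close barrier around the whole explant at about 250°C, checking that the edges still touch afterwards. Any dye that still heads backwards I'll follow by time-lapse, to see whether it leaves its neighbours.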